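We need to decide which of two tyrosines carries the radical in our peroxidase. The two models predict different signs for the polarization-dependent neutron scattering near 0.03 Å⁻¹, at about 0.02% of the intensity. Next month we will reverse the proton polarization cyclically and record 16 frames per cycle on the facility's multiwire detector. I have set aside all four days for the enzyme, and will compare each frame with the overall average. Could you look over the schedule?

Give about half that time to matched solvent, keeping the microwave cycle, trigger, frames, geometry and beamstop identical. Multiwire detectors can oscillate with the framing, in a phase that varies by row. Leaked beam carries this along the wires to low Q, where it could reverse your sign and select the wrong tyrosine. Subtracting the average cannot remove it.

Scale both runs alike, subtract each one's cycle mean, then take enzyme minus solvent, frame by frame. Test your models against that difference. Avoid beam-spot normalization, because the spot's apparent transmission change may be instrumental.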